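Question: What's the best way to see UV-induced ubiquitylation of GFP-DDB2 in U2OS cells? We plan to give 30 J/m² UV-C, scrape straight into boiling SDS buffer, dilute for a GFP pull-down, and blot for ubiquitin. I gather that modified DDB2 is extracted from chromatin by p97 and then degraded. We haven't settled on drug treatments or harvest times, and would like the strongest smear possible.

Best answer: Most people would warn you about deubiquitylases in the lysate, but boiling SDS takes care of those.

Think instead about the fact that your short-lived product has to be made all at once, from a supply that the whole cell shares. Shutting down its removal in advance is tempting. But where removal also replenishes the supply, routine activity uses up the reserve while you wait, and the response you wanted finds little to work with.

Your reserve is free ubiquitin, and the sudden demand comes from UV. A drug meant to preserve the smear could therefore weaken it, and persuade you that DDB2 is barely modified.

An hour's pretreatment with the p97 inhibitor NMS-873 at 10 µM can strongly suppress this modification, as can 50 µM MG132, probably because ubiquitin gets locked in existing conjugates. DDB2 can even accumulate at lesions while carrying less ubiquitin. Not every lab sees suppression, so check in your own cells.

Begin without inhibitors. Lyse 15 minutes after UV, and digest with nuclease once the SDS is sufficiently diluted, to recover chromatin-bound protein. Bracket that harvest with a short time course. If you then want a drug, compare pretreatment with addition at irradiation, an untested option worth adopting only if it outperforms vehicle. Include unirradiated cells for every treatment, divide ubiquitin signal by recovered DDB2, and express everything relative to unirradiated vehicle.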